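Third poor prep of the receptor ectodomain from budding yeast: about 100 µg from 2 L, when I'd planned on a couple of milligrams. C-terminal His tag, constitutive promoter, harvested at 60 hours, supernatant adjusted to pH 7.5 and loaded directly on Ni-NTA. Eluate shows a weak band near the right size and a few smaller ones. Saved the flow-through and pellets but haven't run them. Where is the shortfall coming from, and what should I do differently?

My first suspect is poor capture, because yeast medium loaded directly can strip nickel and compete with the tag. The smaller bands suggest some proteolysis too.

Before growing more, run an anti-His blot of flow-through, eluate and lysed pellet, plus starting medium if you have it. Load equivalent culture fractions where possible, TCA-precipitating the dilute samples. Treat with Endo H, since hyperglycosylation can hide much of your protein in a smear.

1. If it's in the flow-through, capture failed. Concentrate, exchange into 50 mM phosphate, 300 mM NaCl, pH 8, and rebind to fresh resin, which may rescue this prep. Next time, do that first or use Ni Sepharose excel. Filter after raising the pH, as precipitate often forms.

2. If fragments dominate, it's being clipped. Harvest at 24 to 36 hours, buffer the culture to pH 6, add 1% casamino acids, and try a pep4 yps1 strain. Tag loss is invisible to anti-His, so use a receptor antibody if available.

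3. If it's mostly in the pellet, folding or export is limiting. Try 20 °C, an inducible promoter and PDI1 coexpression, and recheck the domain boundaries.

4. If there's little anywhere, check plasmid retention by plating with and without selection, then integrate it or switch to inducible expression.

Test changes in 50 mL cultures. If secretion stays low, move to HEK293 or insect cells, which often handle receptor ectodomains much better.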